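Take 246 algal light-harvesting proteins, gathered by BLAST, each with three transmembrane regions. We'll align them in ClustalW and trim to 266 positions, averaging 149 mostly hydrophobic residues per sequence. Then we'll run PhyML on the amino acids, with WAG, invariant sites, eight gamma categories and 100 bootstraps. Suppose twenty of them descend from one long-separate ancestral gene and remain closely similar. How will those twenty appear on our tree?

What matters most is the branch leading to those twenty. Long separation gives their ancestor time to accumulate distinctive substitutions, and their close similarity means they should still share most of them. The question is whether any step erases that signal or counterfeits it.

BLAST favours relatives of your queries and can bring in fragments, but that mainly affects which neighbours you sample. ClustalW encourages gaps in hydrophilic stretches and may misalign loops between distant families, yet it joins similar sequences first, so the twenty should stay in register. Trimming may discard some diagnostic loop residues. With 149 residues across 266 columns, about 44% of the matrix is gaps, which PhyML treats as missing data. That would threaten the grouping if some members were barely overlapping fragments, but all yours contain the three transmembrane regions.

I would also consider whether the method could manufacture a group. WAG was derived from globular proteins, and hydrophobic helices converge on the same few residues, which can draw unrelated long branches together. Bootstrapping would repeat that bias. However, to disrupt this group, convergence would have to outweigh shared residues at perhaps dozens of sites, by a rough estimate. That is unlikely, although it could easily upset deep branches supported by only a few changes. Switching to nucleotides would add saturated third positions and codon bias at this depth, so amino acids are the sensible choice.

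I expect the twenty to form a single clade, with short branches inside it and a comparatively long stem, and with high bootstrap support, probably around 90 to 100. Strictly, they will be one side of a split until you root the tree. Their internal branching order may be poorly resolved, and their attachment to other families will probably be much less certain than the group itself.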